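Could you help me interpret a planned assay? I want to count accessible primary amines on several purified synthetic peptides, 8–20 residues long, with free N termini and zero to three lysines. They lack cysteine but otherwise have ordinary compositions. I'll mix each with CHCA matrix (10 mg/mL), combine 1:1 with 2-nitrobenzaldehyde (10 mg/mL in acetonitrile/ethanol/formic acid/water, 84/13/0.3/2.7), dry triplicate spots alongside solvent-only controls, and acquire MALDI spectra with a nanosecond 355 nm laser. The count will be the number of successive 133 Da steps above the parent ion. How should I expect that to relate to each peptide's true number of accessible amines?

At 355 nm, 2-nitrobenzaldehyde rearranges to reactive 2-nitrosobenzoic acid, which can couple to a primary amine with loss of water. Each tag adds 151 − 18 = 133 Da, and your available sites are the N terminus and each lysine side chain.

Could other groups add false steps? They would need to form a stable adduct of that same mass. The strongest competitor for a nitroso reagent is a thiol, and you have no cysteine. Arginine stays protonated, hydroxyls and amides are poor partners, and oxidation or noncovalent attachment of intact reagent would add 16 or 151 Da. Side reactions are therefore unlikely to inflate your count.

Labelling is partial, so expect a ladder, and count to the last step that appears across your triplicates and is absent from the controls, even if it is weak. That count should generally match the number of accessible primary amines: one step with no lysine, and two, three or four steps with one, two or three lysines.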